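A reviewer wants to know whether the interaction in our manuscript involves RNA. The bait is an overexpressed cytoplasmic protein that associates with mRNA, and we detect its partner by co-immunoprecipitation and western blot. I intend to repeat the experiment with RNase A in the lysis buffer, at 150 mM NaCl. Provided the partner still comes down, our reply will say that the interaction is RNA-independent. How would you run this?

I would extend the digest to high salt before writing that sentence. An interaction can survive your proposed treatment and still draw on RNA. Several partners of overexpressed CERKL do so: they resist RNase in ordinary buffer, where close packing may protect the RNA, but lose binding when digested at high salt. Salt without RNase does not remove them.

Use a single lysate for six immunoprecipitations. Leave two aliquots at 150 mM NaCl, raise two to 450 mM, and raise two to 600 mM, which are reasonable first guesses for a different bait. Next, treat one at each level with 100 µg/mL RNase A and mock-treat the other. Keep the incubations identical, precipitate, and quantify the partner-to-bait ratio. The mock tubes let you separate the enzyme's effect from that of salt, and if they lose the partner too, you should repeat at an intermediate concentration.

Tell the reviewer that the interaction is RNA-dependent if ordinary digestion releases it, or RNA-dependent at high salt if it takes both treatments. Keep your proposed reply only if binding persists throughout.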